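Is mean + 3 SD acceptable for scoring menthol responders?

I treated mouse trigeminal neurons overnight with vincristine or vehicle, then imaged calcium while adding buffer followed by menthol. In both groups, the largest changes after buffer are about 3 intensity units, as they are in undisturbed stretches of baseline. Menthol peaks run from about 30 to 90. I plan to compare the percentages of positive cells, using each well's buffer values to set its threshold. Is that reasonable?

Yes, your plan suits these data.

That rule gets into trouble when a pretreatment makes neurons react to the liquid being added. Real calcium transients then enter the negative control, stretch its standard deviation and lift the threshold past true agonist responses. In that case you would cap the threshold at a fixed noise boundary and tally the buffer responders separately.

You say, however, that the biggest buffer changes match undisturbed baseline in both groups. Vincristine has therefore left you with a control that measures only noise. Your thresholds should come out at a few units, far below the menthol peaks, and a ceiling placed between noise and signal would have nothing to correct.

For every neuron, subtract the baseline immediately preceding each addition from the smoothed peak that follows it. Calculate the mean and SD of the buffer values within each well, and score a neuron as positive if its menthol value exceeds that mean + 3 SD. Then compare the percentages between vincristine and vehicle across your independent cultures.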